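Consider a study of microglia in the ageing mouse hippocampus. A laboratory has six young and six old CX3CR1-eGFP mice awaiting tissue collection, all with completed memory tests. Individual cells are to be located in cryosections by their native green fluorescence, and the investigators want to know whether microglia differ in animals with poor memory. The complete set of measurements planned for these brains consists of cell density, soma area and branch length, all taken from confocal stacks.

Paraformaldehyde perfusion is the standard way to retain soluble eGFP, and its drawback is reduced RNA yield and quality. That cost matters when fluorescent cells are laser-captured for sequencing, in which case the brain should be left unfixed, perfused with sucrose and soaked in sucrose overnight before freezing. Here, however, every measurement comes from images, and fixation preserves the fine branches being measured. Proceed conventionally by perfusing with 4% paraformaldehyde, postfixing, cryoprotecting and sectioning. Image both age groups with identical settings.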